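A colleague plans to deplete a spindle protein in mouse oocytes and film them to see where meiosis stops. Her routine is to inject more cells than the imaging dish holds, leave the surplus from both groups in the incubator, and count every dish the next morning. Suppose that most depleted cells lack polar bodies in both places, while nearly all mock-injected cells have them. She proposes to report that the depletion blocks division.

Her conclusion is sound. An arrest is suspect when it has been seen only in movies. Mouse germinal-vesicle oocytes fused with a metaphase II spindle-chromosome complex, for example, mostly stall before anaphase under confocal time-lapse imaging, although they escape that block when left unfilmed.

Her surplus dishes already answer this concern. Those cells are never filmed, are scored at the same hour, and show the same gap between depleted and mock-injected oocytes. She should attribute the defect to the depletion and go ahead with using the movies to describe it.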